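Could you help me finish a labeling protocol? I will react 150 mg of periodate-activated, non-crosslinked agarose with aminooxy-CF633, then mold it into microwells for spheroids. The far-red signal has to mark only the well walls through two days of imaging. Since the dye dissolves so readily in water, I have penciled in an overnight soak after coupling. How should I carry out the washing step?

Plan the wash around a test of the finished gel. Despite its solubility, unbound CF633 can remain after a night in water, even with brief acetone rinses, and could then wander out of your walls. I would purify it this way.

1. Rinse the solid with about 100 mL water, 150 mL acetone and 5 mL DMSO.
2. Give it 90 minutes to dissolve in 20 mL DMSO, then add acetone until it precipitates.
3. Rinse with about 100 mL acetone and leave it overnight in another 200 mL.
4. Rinse with 50 mL water and 100 mL acetone, and air-dry for two days away from light.

Keep every step, since the decisive one hasn't been identified.

Next, recast at 1.5% and cover with spheroid medium. Photobleach three 10 µm spots about 100 µm above the glass, watching each for 500 seconds and one for up to two hours. A gel spiked with free dye must recover under the same settings. If yours also recovers, try another cycle first. If it bleaches well and stays dark, mold your wells.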